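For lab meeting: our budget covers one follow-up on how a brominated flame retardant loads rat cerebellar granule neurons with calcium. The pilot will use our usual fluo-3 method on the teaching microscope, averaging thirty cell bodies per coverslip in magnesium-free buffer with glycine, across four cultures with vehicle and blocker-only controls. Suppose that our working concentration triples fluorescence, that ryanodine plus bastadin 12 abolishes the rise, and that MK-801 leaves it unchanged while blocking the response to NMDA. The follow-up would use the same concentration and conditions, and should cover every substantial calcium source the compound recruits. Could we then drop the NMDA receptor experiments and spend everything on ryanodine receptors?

Let's first ask whether NMDA receptors had a fair chance to show themselves. The buffer lacks magnesium and supplies glycine, and MK-801 blocks the NMDA response, so we can dismiss silent receptors and an inactive antagonist. Dye saturation could hide a partial block, but a tripling from normal resting calcium should be within fluo-3's range. With four cultures and blocker-only controls, we would have good evidence that the measured rise depends on ryanodine receptors.

What we have measured, though, is free calcium in cell bodies, whereas our follow-up must cover every substantial source loading the neuron. One stands in for the other only if calcium from each source reaches the somatic cytosol and stays free long enough to register. Release from somatic stores meets that condition well. Entry along neurites may not, because calcium is buffered over short distances, and mitochondria can accumulate a considerable load with little change in somatic fluorescence.

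Does our NMDA control close that gap? Bath NMDA activates receptors all over the cell, including the soma, while glutamate released by the compound could act mainly on neurites. Granule cells are electrically compact, so strong activation there would probably produce some somatic signal, but modest, sustained entry could escape us and still add up. Even abolition by ryanodine plus bastadin 12 only tells us that the visible rise has gone. We could therefore obtain exactly these results with or without appreciable NMDA receptor influx.

Radioactive calcium uptake across the whole culture would distinguish those cases, since it counts incoming calcium in neurites and organelles too.

Dropping the NMDA experiments on this pilot alone would leave a real risk of missing a substantial source. We should reserve enough for one calcium-45 uptake comparison, testing compound and vehicle with and without MK-801 under the same conditions, and commit the remainder to ryanodine receptors if no appreciable extra uptake appears.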